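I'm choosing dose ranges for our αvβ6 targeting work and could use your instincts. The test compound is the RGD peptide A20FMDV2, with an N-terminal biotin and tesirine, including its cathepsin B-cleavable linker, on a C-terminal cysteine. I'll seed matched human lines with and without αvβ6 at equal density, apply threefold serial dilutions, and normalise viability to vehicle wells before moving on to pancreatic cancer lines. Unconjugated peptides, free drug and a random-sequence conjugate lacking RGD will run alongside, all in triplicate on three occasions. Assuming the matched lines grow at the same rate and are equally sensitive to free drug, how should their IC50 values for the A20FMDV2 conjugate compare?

Tesirine was developed for antibodies, and it relies on its carrier to keep binding after conjugation, survive in medium and enter compartments where proteases release the DNA-crosslinking payload. The question is whether a 20-residue peptide does those jobs too.

The linker-drug is nearly as large as your peptide, so it could obstruct binding or add nonspecific stickiness. However, recognition depends on the internal RGDLXXL motif and its short helix, and your attachments are at the ends. The peptide binds αvβ6 at roughly nanomolar affinity and strongly prefers it to other RGD integrins, so erasing that preference would take a change of orders of magnitude. A few-fold change is more plausible. Bound peptide is also internalised with the integrin, providing the route to linker cleavage.

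The peptide is less stable in serum than an antibody, and released payload is membrane-permeable, so breakdown and nonspecific uptake will kill negative cells at sufficient doses. But binding and internalisation take minutes to an hour, whereas degradation in ordinary culture medium is likely to take many hours or longer, and cutting the peptide does not itself necessarily free the payload. This should limit the window without closing it. With the lines in separate wells, payload released by positive cells cannot reach the negative ones.

Given equal growth and free-drug sensitivity, I would expect a clearly lower IC50 in the αvβ6-positive line, by roughly an order of magnitude, though the exact ratio depends on receptor density and exposure time. The random-sequence conjugate should be similarly potent in both lines, somewhere near the targeted conjugate's value in negative cells, and the unconjugated peptides should do little. Twelve threefold dilution points from 1 µM down to about 6 pM should bracket both conjugate curves. Extend the free drug lower, and allow around four days for crosslinks to affect viability.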